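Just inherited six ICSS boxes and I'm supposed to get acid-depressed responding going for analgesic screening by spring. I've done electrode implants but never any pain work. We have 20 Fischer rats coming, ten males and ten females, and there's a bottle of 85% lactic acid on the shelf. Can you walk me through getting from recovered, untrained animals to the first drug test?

Allow six to eight weeks, and confirm first that your animal protocol covers repeated acid injections and humane endpoints.

Shape lever pressing on FR1 for 0.5 second trains of 0.1 ms cathodal pulses at 158 Hz. Start near 100 µA and adjust individually for brisk responding without motor effects. Then introduce ten-minute components of ten one-minute trials, descending from 158 to 56 Hz in 0.05 log steps. Run three daily, discard the first, and require total stimulations within about 10 to 15% over three days. Habituate to saline injections.

The usual stimulus is 1.8% lactic acid at 1 ml/kg i.p. For 1.8% w/v, bring 2.1 g of your stock to 100 ml with sterile water and filter sterilize. Weighing is easier than pipetting the syrup.

On test days, run the baseline, inject, and immediately run two more components. Pilot 0.56, 1.0 and 1.8% in each sex, aiming for 30 to 50% fewer stimulations, similar drops in maximal rate and recovery by the next day. Fischer males may need stepping up toward 5.4%, protocol permitting, to match females at 1.8%. Avoid 5.4% in females, as it may suppress responding for weeks. Evidence for this sex difference is mixed, so let your pilot decide, and analyze the sexes separately if concentrations differ. Space acid tests a week apart, alternate sides, and confirm each rat's original baseline before retesting.

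Validate with ketoprofen, 1 to 3 mg/kg s.c. 30 minutes before acid, counterbalancing drug or vehicle with acid or water. Once that restores responding without raising it alone, start screening. Any rat still hunched or responding poorly the next day needs the vet.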